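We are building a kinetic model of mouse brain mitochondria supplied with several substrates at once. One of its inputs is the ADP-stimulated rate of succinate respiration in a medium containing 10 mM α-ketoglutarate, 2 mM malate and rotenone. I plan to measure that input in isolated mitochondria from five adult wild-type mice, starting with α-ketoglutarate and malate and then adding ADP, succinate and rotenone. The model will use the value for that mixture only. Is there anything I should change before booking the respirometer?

**Best answer:** Your plan suits your question, so keep it.

There is a situation in which this sequence misleads. In mouse brain mitochondria, an α-ketoglutarate and malate start gives a later succinate rate roughly 40% or more below the one that follows glutamate and malate, in spite of rotenone. It can also mask a difference of about a fifth between groups. Anyone who wants to compare complex II-linked capacity after complex I substrates should therefore begin with glutamate and malate.

You, however, want the rate in the presence of α-ketoglutarate and malate, and you will use it for that mixture alone. The lower rate is the very quantity your model needs. Perhaps it reflects oxaloacetate inhibiting succinate dehydrogenase, and perhaps it reflects α-ketoglutarate hindering succinate uptake, but either process would be part of the condition you are describing. Substituting glutamate would give you a higher number for a mixture you are not modelling.

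You can proceed as follows.

1. Calibrate the oxygen sensor, and use the medium and temperature that the model assumes.
2. Add a known amount of mitochondrial protein with 10 mM α-ketoglutarate and 2 mM malate, and let the trace settle.
3. Add ADP, for example at 2 mM, and wait for a steady rate.
4. Add succinate at the concentration in your model. If that is yours to choose, 10 mM is a usual amount.
5. Add rotenone, for example at 1.5 µM, and record the plateau while oxygen is still plentiful.
6. Subtract the instrument background, express the rate per milligram of protein, and repeat with the same timing for all five mice.

Label the result as succinate respiration in the presence of α-ketoglutarate, malate, ADP and rotenone, with the concentrations stated. Book the instrument, and enter the measured rate in the model without adjustment.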